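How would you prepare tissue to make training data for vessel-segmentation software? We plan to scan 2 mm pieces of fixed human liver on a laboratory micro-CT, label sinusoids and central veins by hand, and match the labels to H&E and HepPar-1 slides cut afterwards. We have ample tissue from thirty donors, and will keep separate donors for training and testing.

Best answer. Leakage between training and test data would be the standard objection, but splitting by donor deals with it. Look earlier, at whether the boundaries you mean to label will be recorded at all. A dim source barely registers the transition between two substances of comparable density, and careful tracing can't recover an edge buried in noise.

In an ordinary block those substances are liver protein and wax, and their similarity probably contributes to poor scans. Your annotators could mark real sinusoids as solid tissue, and the software would learn to do likewise.

Labs disagree on how much unstained paraffin shows, and it can be very good, so try it before anything else. Use a thin core and a lengthy scan, with drift correction and phase retrieval. Have someone label it, then check their labels against stained sections of the same core.

If many channels are missing, test freeze-drying on fixed, unstained pieces. Dry to constant mass and mount rigidly, keeping glue out of the pores. Air-filled sinusoids should be much plainer, and both stains can still work after rehydration and paraffin embedding. Expect broadly preserved architecture at about two-thirds of the original length. Record each piece's shrinkage, and align slides to scans by their vessels, allowing for deformation.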